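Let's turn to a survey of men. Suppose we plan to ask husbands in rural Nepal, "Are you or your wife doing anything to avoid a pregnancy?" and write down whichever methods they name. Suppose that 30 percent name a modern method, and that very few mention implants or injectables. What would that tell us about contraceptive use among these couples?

The usual approach is to call that 30 percent the prevalence, and its flaw is that it counts only what people volunteer. Among women at selected sites in DRC, Ghana, Kenya and Nigeria, describing and asking about each method afterward usually raises reported modern use by a few points. Implant and injectable reports can roughly double. Results differ between labs, and we can't assume the same of Nepali husbands, so for us this is a risk to test.

How would you test it? Pilot the open question, then go through every unmentioned method with every man, including those who said no. Keep the two sets of answers separate. Extra reports might be missed use or overreporting, so, with the wives' own confidential consent, see whether clinic records confirm prompt-only implants and injectables as often as volunteered ones. Tabulate by most effective method and again by all methods, because that choice can change whether modern or traditional use gains more.

So label the 30 percent as spontaneously reported use, and run the pilot before concluding that implants are rare.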